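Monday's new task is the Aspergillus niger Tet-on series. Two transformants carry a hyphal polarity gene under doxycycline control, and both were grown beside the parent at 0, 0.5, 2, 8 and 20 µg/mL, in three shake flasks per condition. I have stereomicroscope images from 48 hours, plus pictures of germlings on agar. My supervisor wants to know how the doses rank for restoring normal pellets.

The middle doses are where I could go wrong. Partial expression may let ordinary hyphae break out from parts of an otherwise stunted surface. That enlarges the convex hull and cuts solidity just as the pellet loses its elongation. Morphology number, close to (S/AR)^1.5 for solidity S and aspect ratio AR, might barely budge. Sorting on solidity could even put the uninduced cultures first.

So I'll view every measurement against doxycycline on its own, keeping the transformants separate. Three quantities will decide the ranking: diameter, aspect ratio and percent pelleted (pellet area over total fungal area, times 100). For each I want the shortfall from the parent at that dose, with uncertainty from the three flasks, and a comparison with the next dose up.

Wherever solidity disagrees, I must see the pellet rims before judging. Healthy tufts would mean it stays out of the ranking, while damage needs reporting and bad masks need redoing. The evidence for tufts covers just one gene, and ours may differ.

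Finally, I'll see whether germling length and length per branch support the order, and flag doses where pellets regain size but remain elongated.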